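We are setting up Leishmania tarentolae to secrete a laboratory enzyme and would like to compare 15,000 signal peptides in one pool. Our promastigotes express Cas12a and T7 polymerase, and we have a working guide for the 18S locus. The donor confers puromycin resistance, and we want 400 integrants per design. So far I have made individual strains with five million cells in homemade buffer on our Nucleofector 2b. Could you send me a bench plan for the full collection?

Build the pool in a few densely loaded cuvettes from the Lonza Basic Parasite Nucleofector kit. Cutting with Cas12a improves integration roughly 25-fold, but homemade Tb-BSF forfeits another gain of about 20-fold, even on the same program. Your usual load also uses only a twentieth of each cuvette's capacity.

1. Calculate cuvettes as variants × coverage ÷ (cells per cuvette × efficiency). At 10⁸ cells and 1%, your six million integrants require six. Order twelve. This rate comes from one laboratory's L. mexicana work and species differ, so take one cuvette through the procedure first.
2. Per cuvette, mix 10 µg of linearized donor and 10 µg of crRNA template in 20 µL of water, then heat-sterilize. With the site cut, lengthening homology arms beyond about 60 nucleotides is unlikely to help.
3. Harvest 10⁸ cells, which is 20 mL at 5×10⁶/mL. Wash once in Tb-BSF and resuspend in 100 µL of kit reagent.
4. Add the DNA and pulse the 120 µL once with X-001 in the supplied cuvette. Adopt the reagent, cuvette and volume together, because nobody has established which matters most.
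5. Recover in 20–50 mL of medium per cuvette. After six hours, add puromycin while maintaining selection for Cas12a. The starting recipe uses 40 µg/mL, but confirm the dose for your strain.
6. Before appreciable growth, plate serial dilutions under selection. Choose a dilution that leaves some wells empty and calculate efficiency as −ln(fraction of empty wells) ÷ input cells per well. Recalculate the cuvette number from this pilot value, and repeat the measurement on the real pool.
7. Subculture at 10⁷/mL, always transferring more than six million viable transfectants so that passaging does not erode coverage.
8. Sequence the pool alongside the plasmid library to check that the signal peptides are represented as intended.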